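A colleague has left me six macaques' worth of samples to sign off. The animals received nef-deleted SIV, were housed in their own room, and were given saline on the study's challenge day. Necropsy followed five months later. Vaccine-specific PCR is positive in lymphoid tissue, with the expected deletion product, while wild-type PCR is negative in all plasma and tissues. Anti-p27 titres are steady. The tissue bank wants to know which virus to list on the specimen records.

Negative wild-type PCR this late would give me pause in an animal exposed to wild-type virus. A brief or suppressed infection can escape PCR while leaving Nef in spleen or Nef-specific memory in lymph nodes. I would then look for both and report animals with only those traces separately.

These six received saline and lived apart from the other animals. They had no challenge infection to suppress, so the straightforward reading holds and extra Nef assays are unnecessary for this job.

I will match the tube identifiers to the inoculation log, confirm that the positive controls amplified and the blanks stayed clean, and check that the host-gene control shows adequate DNA. The deletion product identifies the vaccine strain, and the steady titres fit that history.

Once those ordinary checks are done, I will list the specimens as containing nef-deleted vaccine virus, with wild-type virus not detected. I will also record the mock challenge, since anyone studying challenged animals will find this material useful as a vaccine-only control.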